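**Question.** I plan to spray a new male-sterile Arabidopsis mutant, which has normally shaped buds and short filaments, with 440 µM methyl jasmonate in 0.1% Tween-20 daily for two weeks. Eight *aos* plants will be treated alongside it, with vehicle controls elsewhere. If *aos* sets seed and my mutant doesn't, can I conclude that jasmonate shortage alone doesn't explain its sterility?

**Best answer.** Whenever you treat a surface to reach something underneath, exclusion can pass for unresponsiveness. That requires a compound that gets in poorly. It probably explains why sprayed JA-Ile, though the active hormone, leaves *aos* almost entirely sterile. With a conjugate, you would need identically delivered JA-Ile to rescue before trusting a negative.

Your compound, however, is methyl jasmonate, which reliably restores fertility at this dose and schedule. Your positive control also receives the very same compound through comparable buds, so it tests the delivery that you depend on.

Go ahead and spray, recording responding plants and siliques per plant. If only *aos* responds, your conclusion is sound.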